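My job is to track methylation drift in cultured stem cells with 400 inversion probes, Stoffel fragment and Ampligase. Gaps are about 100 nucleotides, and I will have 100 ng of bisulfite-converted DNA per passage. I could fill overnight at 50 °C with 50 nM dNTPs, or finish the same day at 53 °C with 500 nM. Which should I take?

The second option buys time by pushing harder. That assumes that only the desired reaction benefits, whereas stronger drive often rewards disorder. I remember that some peptides polymerise under light better as a runny solution than when forced into a gel, probably because tighter assembly misaligns their reactive groups.

For me, nucleotide supply is the push and correctly filled circles are what counts. I could gain a day but sequence mostly empty or chimeric products, leaving too few molecules to see drift.

I'll take the first: 50 nM, 16 hours, 50 °C. Km makes that look starved, yet 5–50 nM can give more inserts than 500 nM, for reasons not yet established. Others have had mixed results, so one spare sample gets all three concentrations at both temperatures first. Insert fraction and target coverage will decide the final recipe. I should also plan the analysis around roughly 200 usable sites, since my pool is unbalanced.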